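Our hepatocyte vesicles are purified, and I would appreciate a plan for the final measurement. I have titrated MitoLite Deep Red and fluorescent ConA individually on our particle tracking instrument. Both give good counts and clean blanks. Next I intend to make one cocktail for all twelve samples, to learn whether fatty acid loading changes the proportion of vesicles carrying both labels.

Skip the cocktail. Clean individual titrations and distinct targets do not guarantee compatibility: ConA added alongside MitoLite can leave hardly any MitoLite positives, so double positives go missing. Start with MitoLite in darkness at room temperature. After an hour, which is an unoptimized starting point, add ConA directly and finish at around two hours. On one preparation first, calculate each channel's fluorescent-to-scatter ratio with both dyes and with that dye alone, keeping exposures equal. A drop beyond replicate spread calls for less ConA or a longer delay.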